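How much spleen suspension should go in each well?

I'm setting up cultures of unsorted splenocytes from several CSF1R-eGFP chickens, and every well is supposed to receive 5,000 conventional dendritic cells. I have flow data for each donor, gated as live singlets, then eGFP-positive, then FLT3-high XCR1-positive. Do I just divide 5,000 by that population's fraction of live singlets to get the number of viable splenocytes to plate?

Around a fifth of splenic cDCs in these birds are eGFP-negative or low, yet have the same surface CSF1R as their green counterparts. Your fraction omits them, so your wells would receive roughly a quarter more cDCs than intended.

Delete the eGFP gate and select FLT3-high XCR1-positive cells straight from all live singlets. Then plate 5,000 × (live singlet events ÷ cDC events) viable splenocytes. Regate every donor, because that fifth is only a loosely established estimate. Viewing eGFP inside the finished gate will show each bird's actual share.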